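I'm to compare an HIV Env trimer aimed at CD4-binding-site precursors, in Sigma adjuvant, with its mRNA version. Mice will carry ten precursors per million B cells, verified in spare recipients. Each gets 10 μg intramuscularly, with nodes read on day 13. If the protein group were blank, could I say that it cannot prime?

Failed transfer is the obvious worry, but the spare recipients cover that. I'm less comfortable imposing one procedure on unlike things, since it rewards whichever happens to suit it. In neuroscience, analysing only the most active moments makes recorded grid cells show a clearer pattern than simple simulations, while random sampling can reverse the order.

My single procedure is the injection route. It could hide the protein's ability, and I'd wrongly blame the design.

Env apex trimer in this adjuvant barely primes rare precursors from muscle, yet the same dose works intraperitoneally. Mine is a different trimer, so I need a pilot. I'll give 10 μg intraperitoneally in 200 μL of 1:1 PBS and adjuvant, read spleens on days 8 and 13, and check epitope-specific IgG. Intramuscular protein stays as my route control.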